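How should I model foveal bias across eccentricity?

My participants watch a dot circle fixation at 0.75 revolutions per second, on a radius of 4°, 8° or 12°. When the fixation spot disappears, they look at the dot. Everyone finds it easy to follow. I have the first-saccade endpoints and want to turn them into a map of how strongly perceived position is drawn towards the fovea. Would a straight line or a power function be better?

**Best answer:** Hold off on both, because either could turn an eye-movement error into a perceptual map. Saccades land inside a target's orbit even when it is easy to track, apparently because of how they are programmed.

The shortfall seems to follow linear speed, v = 2πRf, for radius R and revolution rate f. Gain, or amplitude divided by radius, is roughly 0.39 + 0.56 exp(−0.010v). Your dots travel at about 19, 38 and 57°/s, predicting gains near 0.85, 0.77 and 0.71. That alone would resemble a bias growing with eccentricity.

Collect new data after choosing a minimum gain g and calculating v_max = −100 ln[(g − 0.39)/0.56]. For 0.85, that is about 20°/s, or 0.8, 0.4 and 0.26 rev/s on your three orbits. The scaling is tentative, so pilot stationary dots and speeds around those limits, retaining short saccades, and see whether radius matters beyond speed.

Even then, do not interpret the remaining undershoot as perception. For your map of inward bias, have people judge position while they keep fixating.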